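Stable isotope probing identifies the microbes that eat a compound by tracing its heavy carbon into their DNA. Methane-producing cultures, however, can consume heavy hexadecane weeks later than the ordinary form. Nobody knows why, but harvesting on the usual date may recover too little labeled DNA.

Red cells offer a faster example. The channel activator Yoda1 dehydrates them within minutes in saline, yet takes about six hours in culture medium, probably because that contains less calcium. Sampling on the saline timetable makes the drug look ineffective. Both measurements close before a real response has developed, because a quicker case set the clock.

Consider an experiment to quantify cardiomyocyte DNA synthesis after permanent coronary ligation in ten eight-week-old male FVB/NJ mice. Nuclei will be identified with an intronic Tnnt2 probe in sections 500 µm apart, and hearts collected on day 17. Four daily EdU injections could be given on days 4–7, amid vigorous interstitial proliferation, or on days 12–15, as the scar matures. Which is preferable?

The first option lets an early population decide when another is tested, which understates whatever responds later. Interstitial cells are the counterpart of the ordinary cultures and the cells in saline. Cardiomyocytes are the lagging case, and would appear scarcely to respond. The resemblance implies no shared mechanism, and waiting until day 17 cannot help, since each injection labels only briefly.

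Choose days 12–15, the approximate cardiomyocyte peak in these mice. First-week labeling gives a tenth as much or less. Later is not always better, however, as labeling roughly halves by days 16–19. Inject 200 µg intraperitoneally each day, and score the zones separately. With only about 0.5% of border and 2% of infarct cardiomyocyte nuclei positive, count some 5,500 and 1,300, respectively, to bring counting error down to 20%.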